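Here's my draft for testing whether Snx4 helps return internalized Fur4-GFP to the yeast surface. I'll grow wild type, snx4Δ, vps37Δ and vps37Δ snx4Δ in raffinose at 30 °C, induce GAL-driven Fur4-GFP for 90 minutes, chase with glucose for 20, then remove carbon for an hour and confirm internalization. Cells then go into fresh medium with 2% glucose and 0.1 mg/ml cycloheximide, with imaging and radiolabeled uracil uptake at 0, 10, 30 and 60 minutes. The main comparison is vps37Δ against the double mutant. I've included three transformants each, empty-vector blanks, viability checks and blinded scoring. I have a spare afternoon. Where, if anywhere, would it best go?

Suppose surface fluorescence and uptake recover in vps37Δ but lag in the double mutant. New synthesis is an unlikely source of the difference after glucose repression and with cycloheximide present. Glucose could raise uptake simply by restoring the proton gradient that drives Fur4, but imaging distinguishes that from movement of the protein. Your confirmation of internalization and time-zero samples expose unequal starting points, while the blanks, viability checks and independent transformants cover background transport, death and clonal oddities. That result would reasonably support a role for Snx4.

Now suppose neither strain recovers much, or they look alike. Snx4 might be dispensable, but the recovery medium could give the same picture. Cycloheximide at this concentration is itself a trigger for Fur4 ubiquitination and endocytosis. You would be removing one internalization stimulus while adding another, so permease that returns may promptly leave again. Imaging and uptake both measure the net surface pool, and their agreement would not reveal this. The vps37Δ background helps by impairing sorting for degradation and leaving Fur4 available to cycle, so recovery may still be visible. It does not prevent endocytosis, however, and the risk is that your main comparison has too little signal to separate the strains.

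Simply omitting the drug has a cost, because any transcript that survived the chase and starvation could be translated on refeeding. That contribution should be small after GAL shutoff, and an appreciable one would appear as a rise in total cellular GFP.

Spend the afternoon taking one vps37Δ culture through starvation and splitting it into glucose with and without cycloheximide, imaging surface and total fluorescence over the hour. If the surface signal returns clearly with the drug, keep the draft. If it returns only without the drug and total fluorescence stays level, omit cycloheximide. If it returns in neither, or only alongside new fluorescence, hold the four-strain experiment, because these conditions would not yet demonstrate recycling.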